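A yeast geneticist would naturally assume that an enzyme with a spoiled active site does no chemistry. When that mutant blocks growth as well as the original does, catalysis seems unnecessary. But with potent enzymes at high expression, a trace of remaining activity is probably enough to do the damage.

A speech scientist makes a similar assumption on setting software to remove all vowel variation from what speakers hear. Much of it can remain in the headphones, probably because tracking and filtering are imperfect. If speakers go on correcting their vowels, hearing seems unnecessary.

Both have declared something dispensable without confirming that it was gone.

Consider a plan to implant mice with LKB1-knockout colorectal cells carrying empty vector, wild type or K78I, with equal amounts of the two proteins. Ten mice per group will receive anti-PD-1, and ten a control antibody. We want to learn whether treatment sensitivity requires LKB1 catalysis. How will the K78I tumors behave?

Here too, removal is assumed, and a response that needs only a little will carry on regardless. The substitution matches the spoiled active site and the software setting, while drug sensitivity matches the persisting behavior. The error would be to credit that sensitivity to scaffolding.

The particulars cannot be deduced from yeast or speech. K78I reportedly keeps around 10% activity. Expect its tumors to grow like knockouts under control antibody, yet respond to anti-PD-1. The probable explanation is that the two outcomes have different thresholds, so failed growth control does not certify a dead enzyme.

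Add inactive D194A at matched abundance, under both antibodies. Measure phospho-SIK against empty vector, on a blot shown to detect less than a tenth of normal signal. D194A resembles the knockout transcriptionally, but its treatment response needs testing. If low activity is what restores sensitivity, D194A tumors should stay resistant.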